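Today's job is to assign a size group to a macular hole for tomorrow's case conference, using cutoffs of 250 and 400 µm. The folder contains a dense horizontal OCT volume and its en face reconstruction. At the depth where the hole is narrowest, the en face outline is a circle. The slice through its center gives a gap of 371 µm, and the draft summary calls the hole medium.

My first instinct is to take 371 µm as it stands and agree with the draft. Is there any reason not to?

Horizontal readings run low when a hole is oval with its long axis pointing elsewhere, or when widely spaced lines skip its center. The true size is the waist in the widest meridian, so with a standard raster and an unknown shape, I would suspect that a value this close to 400 belonged above it.

Here, though, the outline at the waist is circular. Every meridian gives essentially the same gap, and the measured slice passes through the center. There is no longer axis to miss. Adding an allowance would push the hole into the large group for no reason.

I will do the ordinary caliper check in the 1:1 µm display, making sure the line spans the narrowest gap, runs parallel to the pigment epithelium and avoids any operculum. Then I will sign it off as "371 µm, dense horizontal volume, round on en face imaging, medium."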